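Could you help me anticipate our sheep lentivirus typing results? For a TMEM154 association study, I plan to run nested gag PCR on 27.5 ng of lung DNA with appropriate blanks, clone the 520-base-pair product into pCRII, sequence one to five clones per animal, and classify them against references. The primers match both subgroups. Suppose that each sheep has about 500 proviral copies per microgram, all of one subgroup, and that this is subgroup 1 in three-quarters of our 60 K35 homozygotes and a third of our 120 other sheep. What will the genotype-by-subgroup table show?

Nested PCR can amplify a handful of proviral molecules, and each clone then represents one molecule of that product. The number of independent viral sequences you can see is therefore set by the templates that went into the tube. At 500 copies per microgram, 27.5 ng holds about 14 copies. With random sampling, the chance of an aliquot containing none is roughly one in a million, so essentially every sheep should give a product.

With so few templates and only one to five clones, could you keep sampling the same provirus and misclassify an animal? Some clones may well come from the same template, but that could change the subgroup call only if the sheep carried another subgroup to be missed. Here each sheep carries just one, so any clone gives the same answer. The primers match both subgroups, and a few polymerase errors in 520 bases will not move a sequence from one to the other.

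The table should therefore reproduce the true distribution.

| Genotype | Subgroup 1 | Subgroup 2 | Total |
|---|---|---|---|
| K35 homozygotes | 45 | 15 | 60 |
| Other sheep | 40 | 80 | 120 |
| Total | 85 | 95 | 180 |

The odds of subgroup 1 are 3 to 1 in K35 homozygotes and 1 to 2 in the others, giving an odds ratio of 6, with a 95% confidence interval of roughly 3 to 12. Pearson's chi-square is about 28 on one degree of freedom, with p around 10⁻⁷. You will see a clear association, with infected K35 homozygotes 2.25 times as likely as the other infected sheep to carry subgroup 1.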